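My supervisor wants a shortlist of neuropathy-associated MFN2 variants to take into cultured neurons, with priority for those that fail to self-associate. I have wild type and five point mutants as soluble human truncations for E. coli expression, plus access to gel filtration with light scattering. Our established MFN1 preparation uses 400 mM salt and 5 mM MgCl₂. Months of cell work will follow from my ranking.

The natural first move is to purify all six like MFN1, add GTP and rank their dimer fractions. But MFN2 made that way arrives with bacterial nucleotide aboard and is largely dimeric already. My ranking could reflect what survived purification more than what each variant does with fresh GTP.

So the shortlist depends on my early buffers. Every variant gets cold lysis and Ni-NTA in 1 M NaCl, followed by overnight dialysis in 800 mM NaCl, all without magnesium. I will make both changes because their separate contributions are unknown. Only at gel filtration will I switch to 20 mM HEPES at pH 7.5, 150 mM KCl, 5 mM MgCl₂ and 1 mM DTT.

Each batch must be monomeric and release no nucleotide when denatured for HPLC. Then I will incubate 50 µM protein with 500 µM GTP or GDP for two hours at room temperature. Wild type should dimerize with GTP and remain monomeric with GDP. Variants that respond poorly to GTP from that common baseline go on the shortlist.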